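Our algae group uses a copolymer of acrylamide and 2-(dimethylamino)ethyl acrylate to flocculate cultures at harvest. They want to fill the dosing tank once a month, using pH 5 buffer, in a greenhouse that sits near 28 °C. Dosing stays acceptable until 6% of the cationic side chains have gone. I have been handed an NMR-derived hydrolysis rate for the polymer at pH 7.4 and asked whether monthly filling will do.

I doubt that a month will work. It is tempting to divide their rate by 250 for the lower hydroxide concentration, but esters in this polymer family get much less protection from mild acid. A factor of six or seven is more realistic for the rapid first stage, and about twenty for the slower stage that follows. Even those factors are only a guide here, since both the comonomer and the temperature could change things.

So I will age the real tank mixture at 28 °C. I want a spectrum straight away, several more that day, and one daily for a week or longer. I must check the pH too, because the polymer can overpower a weak buffer.

With x as the fraction released, I will fit two lines to −ln(1 − x) against time, with slopes k1 and k2 meeting at t1. My allowance is B = −ln(0.94) = 0.062, minus whatever is spent at the start. If k1·t1 reaches B, the refill interval is B/k1. If not, it is t1 + (B − k1·t1)/k2. I will take the upper confidence limits of the slopes and check a second batch at that age.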